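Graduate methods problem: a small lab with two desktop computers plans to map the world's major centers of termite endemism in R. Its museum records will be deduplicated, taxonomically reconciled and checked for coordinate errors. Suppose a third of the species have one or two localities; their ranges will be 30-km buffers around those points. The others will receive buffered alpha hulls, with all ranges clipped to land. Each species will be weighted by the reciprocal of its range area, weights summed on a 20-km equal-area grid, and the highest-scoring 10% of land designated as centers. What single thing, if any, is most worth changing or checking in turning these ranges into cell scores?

Your grid has 400 km² cells, so land outside Antarctica takes about 340,000 of them, which two desktops can handle one species at a time. The equal-area projection removes latitude bias. A 30-km buffer covers about 2,800 km², or seven cells, so rasterization will affect edges and tiny islands but is unlikely to move major centers.

The weights deserve a closer look. A species known from one inland locality contributes about 1/2,800 to each occupied cell, as much as 350 species with ranges of a million square kilometres each. That is intended if it really is so restricted. Here, though, the area comes from your chosen buffer, and a single termite record may just reflect sparse collecting. Cleaning the records cannot distinguish those cases.

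Would taking the top 10% absorb the exaggeration? Multiply the weights by cell area, which leaves the ranking unchanged, and each species contributes a total of about one across the map. Assuming you have roughly the 3,000 described termite species, all cell scores sum to about 3,000. The top tenth contains 34,000 cells, so its cutoff cannot exceed about 0.09 and will be lower in practice. One single-locality species contributes about 0.14 per cell. It therefore creates a center by itself, even with no other termites present, and a two-locality species, at about 0.07, very probably does too.

With around a thousand such species, this could decide as many as 7,000 to 14,000 cells before allowing for overlap. Many may lie within real centers, but the method would select them either way.

The serious risk is that isolated collecting sites become centers by construction, so I would change the weight given to these poorly known species. Put a floor on the range area used in the denominator, compare substantially larger values such as 30,000 and 100,000 km², and call regions major centers only where they persist.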